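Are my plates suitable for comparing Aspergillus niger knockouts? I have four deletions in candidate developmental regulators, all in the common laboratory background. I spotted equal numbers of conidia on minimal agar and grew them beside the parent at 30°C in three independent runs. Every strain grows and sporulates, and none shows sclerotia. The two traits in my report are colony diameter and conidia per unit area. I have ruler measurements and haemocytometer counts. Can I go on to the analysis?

Yes, those plates suit both traits.

The missing sclerotia would matter if you wanted to say whether a deletion impairs sclerotium formation. The laboratory parent makes essentially none on ordinary media, so a defective mutant looks just like it. That question needs separate plates of malt extract agar with 1% Triton X-100 to induce them.

Your report, however, covers diameter and conidial yield. The parent grows and sporulates on your agar, so a reduction in either has room to show. Both belong on detergent-free plates anyway, because differences in detergent sensitivity could distort the comparison.

Convert each haemocytometer count to total conidia using the dilution and harvest volume, then divide by the area harvested. Average any replicate plates within a run, and compare each knockout with the parent from that same run. Do likewise for diameters measured at the same age. Report the differences and their spread across the three runs, and keep your conclusions to growth and conidiation on minimal agar.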